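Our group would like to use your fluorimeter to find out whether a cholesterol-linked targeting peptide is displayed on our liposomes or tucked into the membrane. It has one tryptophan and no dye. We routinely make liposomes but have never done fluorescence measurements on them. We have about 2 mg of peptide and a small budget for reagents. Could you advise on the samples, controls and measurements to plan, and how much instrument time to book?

Your tryptophan should be enough, without a dye. I'd measure its emission spectrum and its accessibility to acrylamide, a cheap aqueous quencher. Book two hours for a pilot, then two half days to cover three independent preparations. This should use well under 1 mg of peptide.

Make 100 nm extruded liposomes with and without about 1 mol% conjugate, and remove unincorporated material by size exclusion. Prepare about 2 mL of each at 2 to 5 µM peptide and 0.2 to 0.5 mM lipid. Your best exposed reference is the peptide without cholesterol, mixed with plain liposomes, but N-acetyltryptophanamide is an inexpensive substitute. Include the conjugate in buffer too, bearing in mind that it may form micelles.

Use a reduced-volume quartz cuvette at 25 °C, excite at 295 nm and scan from 310 to 450 nm with 5 nm slits. Scattering is the main nuisance with liposomes, so subtract a matched peptide-free blank and aim for an absorbance below about 0.1 at 295 nm. Then add 4 M acrylamide in five or six steps to 0.2 M, treating the blanks identically. It is neurotoxic, so buy it as a solution, without bisacrylamide. Correct for dilution and acrylamide's absorbance, then plot unquenched divided by quenched intensity against concentration.

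A peak near 350 nm and a slope approaching the free peptide's indicate exposure. A peak around 330 to 340 nm with a severalfold smaller slope suggests burial. Tethering alone lowers the slope somewhat, especially compared with N-acetyltryptophanamide. If the result is intermediate, make a batch with 30 mol% brominated PC, which quenches tryptophan within the bilayer.

An exposed tryptophan doesn't guarantee that the targeting sequence is available, so follow up with a binding assay, particularly if your liposomes contain PEG lipid. Also, conjugate mixed into the lipid film leaves roughly half facing inward, which acrylamide won't reliably reveal because it crosses membranes. Adding it to preformed liposomes favours the outside.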